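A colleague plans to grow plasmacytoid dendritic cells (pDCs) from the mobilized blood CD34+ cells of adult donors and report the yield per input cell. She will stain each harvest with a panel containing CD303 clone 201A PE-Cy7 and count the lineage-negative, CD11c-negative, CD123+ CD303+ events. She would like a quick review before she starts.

Counting every CD123+ CD303+ cell is standard, but it overcounts pDCs in 16-day cord blood cultures, where CD123-intermediate cells stain largely nonspecifically unless thoroughly blocked. Human IgG plus TruStain FcX nearly abolishes that staining and spares CD303 on CD123-high cells. Whether adult cultures share the problem is unsettled, so she should split one harvest into no block, her usual block, IgG, TruStain, and both, then compare CD303 within each CD123 population. If only the intermediate cells lose signal, she should adopt the block responsible and score those cells as CD303-negative.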